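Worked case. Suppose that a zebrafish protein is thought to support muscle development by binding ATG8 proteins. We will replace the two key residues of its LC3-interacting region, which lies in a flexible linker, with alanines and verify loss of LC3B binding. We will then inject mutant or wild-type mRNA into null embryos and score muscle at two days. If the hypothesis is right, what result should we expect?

The prediction rests on removing a few contacts from a larger binding surface. The contacts left behind may hold a partner well enough, especially when protein is plentiful. In bacterial RNA polymerase, the traditional mutation of a site for the stress signal ppGpp spares most contacts with the signal's base. It understates the site's role in surviving DNA damage, possibly because some binding persists.

In the embryo, injection may supply excess protein, and several untested ATG8 paralogs could receive it. Rescue might therefore occur even if the hypothesis is right, and be mistaken for a refutation.

A mammalian double-alanine mutant can lose LC3B yet retain function and most of its six ATG8 partners, perhaps through flanking residues. This is known from one protein and needs checking in fish. Build, in parallel, a deletion from one residue before the core's aromatic position to eight after it. Test both mutants against every zebrafish LC3 and GABARAP paralog, confirm normal abundance and localization, and inject both. Predict impaired rescue only for a mutant that binds all of wild type's ATG8 partners poorly.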